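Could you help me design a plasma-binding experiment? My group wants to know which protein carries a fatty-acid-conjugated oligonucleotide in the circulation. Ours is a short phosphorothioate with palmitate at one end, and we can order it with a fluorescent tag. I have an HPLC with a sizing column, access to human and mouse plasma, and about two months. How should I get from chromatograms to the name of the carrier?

Build the project around removing proteins and putting them back. You will probably see a 60–80 kDa peak, but that does not identify albumin, because this type of conjugate can remain there in albumin-knockout mouse plasma.

First make a shortlist. Measure Kd for albumin, lipoproteins, transferrin and histidine-rich glycoprotein, with and without the palmitate. Use fluorescence polarization with 2 nM probe in 1× DPBS, allowing at least 30 minutes at 25°C. Divide each binding-site concentration by its Kd for a rough trace-level ranking, in which a scarce, tight binder can rival an abundant one. Recalculate without albumin, allowing for changes in the other proteins.

Next, run normal and verified albumin-free plasma side by side, including free-probe and unconjugated controls. Movement to lipoproteins or free probe points to albumin if adding it back restores the peak. A persisting peak, separate from free probe, means other carriers can produce it, though albumin may still carry the conjugate normally.

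Then deplete and restore your other leading candidates. Call the peak a "60–80 kDa complex" until that identifies the protein.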